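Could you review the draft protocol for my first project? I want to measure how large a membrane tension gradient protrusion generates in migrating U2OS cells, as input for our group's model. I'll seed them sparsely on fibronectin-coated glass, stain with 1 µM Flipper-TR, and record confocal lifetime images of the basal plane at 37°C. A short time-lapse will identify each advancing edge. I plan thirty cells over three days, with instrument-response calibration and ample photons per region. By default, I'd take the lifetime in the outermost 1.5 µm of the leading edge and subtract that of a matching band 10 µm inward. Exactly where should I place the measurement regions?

Let's start with what the subtraction has to mean. We want the tension difference caused by protrusion, but Flipper-TR reports lipid packing, which responds to composition as well as tension. Anything else that distinguishes an edge from the interior will enter our number.

Calibration and ample photons should make fitting error minor, and sparse seeding removes cell contacts. The dye gradually reaches endosomes, and exciting it can oxidize lipids, but prompt imaging and a short, dim time-lapse should limit both.

The fibronectin-coated glass is harder to dismiss. Besides supporting migration, it organizes the membrane we are imaging. Integrin adhesions anchor that membrane and alter local lipid order, and their distribution changes between the rim and a band 10 µm inward, whether or not the edge is moving. Spreading also leaves the rim much thinner than a confocal section, so our outer band collects both upper and lower membranes, while the inner band can weight them differently. We could therefore find a reproducible lifetime difference at an edge that is going nowhere, and thirty cells would only make that offset more precise.

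Shifting the inner band cannot separate these effects from protrusion. We need an edge with similar attachment and geometry that isn't advancing, and the time-lapse already lets us find one. It should be spread and stationary, since a retracting tail has its own mechanics. Taking it from the same image also matches staining and light exposure.

With the default pair alone, we risk giving the model an ordinary edge-to-interior difference as the effect of protrusion. So let's place four regions per cell: the outer 1.5 µm and the band 10 µm inward at an advancing edge, and an identical pair at a stationary edge well away from it. We subtract the stationary difference from the advancing one and report the remainder as the protrusion-associated lifetime gradient, keeping it in lifetime units unless we have a tension calibration for these cells.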